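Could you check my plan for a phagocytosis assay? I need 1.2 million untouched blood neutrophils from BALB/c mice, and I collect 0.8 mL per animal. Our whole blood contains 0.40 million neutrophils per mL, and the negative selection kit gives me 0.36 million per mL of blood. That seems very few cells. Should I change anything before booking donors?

The usual approach is to pool blood from untreated mice, which can waste animals because neutrophils carrying platelets are probably discarded during selection. Where that happens, depleting the donors' platelets before bleeding may raise yield. However, you recover 0.36 of every 0.40 million cells, or 90%, so there is no substantial loss to repair. Keep your current protocol. Each mouse supplies 0.36 × 0.8, or about 0.29 million neutrophils, so book five untreated donors to cover the 1.2 million you need.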